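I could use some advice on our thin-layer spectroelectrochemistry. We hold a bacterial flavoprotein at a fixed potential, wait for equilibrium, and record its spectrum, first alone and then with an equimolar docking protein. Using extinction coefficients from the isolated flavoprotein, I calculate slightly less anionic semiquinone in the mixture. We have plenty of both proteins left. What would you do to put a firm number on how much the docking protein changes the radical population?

First establish the direction of the change. Docking can reduce the radical's extinction coefficient, so your apparent decrease could conceal an increase.

Generate semiquinone, disconnect the electrode, and add docking protein anaerobically at your working concentrations. Subtract the dilution-corrected spectra of the separate components to measure the optical change, using electron paramagnetic resonance (EPR) to confirm that the radical survived.

Next, poise samples with and without docking protein at the same potential and freeze them. Calibrate their EPR double integrals against known spin concentrations under identical, nonsaturating conditions. Report the difference in radicals per flavoprotein.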